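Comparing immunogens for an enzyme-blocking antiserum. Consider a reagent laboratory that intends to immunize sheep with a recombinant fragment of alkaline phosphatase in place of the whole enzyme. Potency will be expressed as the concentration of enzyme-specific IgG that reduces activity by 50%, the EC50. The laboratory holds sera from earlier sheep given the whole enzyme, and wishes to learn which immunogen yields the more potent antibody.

Both immunogens must be tested in the same study. It is tempting to assume that expressing potency per microgram makes sera from different years comparable. Yet rabbit cohorts receiving the same viral-vectored malaria vaccine can differ two- to threefold on that basis, even when the older sera are reassayed. The evidence is limited, and whether sheep given proteins behave similarly is unsettled, so the same safeguard applies.

Randomly divide one batch of sheep among the fragment, the whole enzyme on its original schedule, and a negative control. Bleed them equally long after the final dose and assay all samples together, balancing the plates. Scale each animal's IgG titration by its specific-to-total IgG ratio and interpolate its EC50.

Test the held sera individually and keep their results apart. Comparison with their original values checks the measurement, while comparison with the new whole-enzyme group tests for a shift in this system.

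Select the immunogen on the EC50 ratio between the concurrent groups, with its confidence interval, and on their yields of specific IgG.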